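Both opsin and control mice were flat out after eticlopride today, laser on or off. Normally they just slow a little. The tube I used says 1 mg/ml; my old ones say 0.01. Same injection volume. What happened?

Going by the labels, you gave 100 times your usual dose, probably by using a stock tube instead of the working dilution. At 10 ml/kg, that would be 10 mg/kg rather than 0.1. That much D2 blockade causes profound immobility and catalepsy, regardless of opsin or laser.

- Call the facility vet now with the dose and injection time. Recovery is likely, but the mice can get cold and dehydrated, and laboured breathing or unresponsiveness is an emergency.
- Warm half the cage, put wet mash and gel within reach, and ask about warmed subcutaneous saline. Check them frequently until they are moving and drinking, arrange overnight cover if needed, and weigh them daily.
- Keep the tube, check it against the preparation record, and report the dosing error under your protocol.
- Exclude today's data. Allow about a week and confirm normal baseline locomotion before retesting. Catalepsy can sensitise and become conditioned to the test setting, so run a saline session first and compare the next usual dose with your earlier results. If they differ, use fresh mice.

For the next batch, add 100 µl of the 1 mg/ml stock to 9.9 ml of sterile saline to get 0.01 mg/ml, and store the stock in a separate box with a different coloured cap.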